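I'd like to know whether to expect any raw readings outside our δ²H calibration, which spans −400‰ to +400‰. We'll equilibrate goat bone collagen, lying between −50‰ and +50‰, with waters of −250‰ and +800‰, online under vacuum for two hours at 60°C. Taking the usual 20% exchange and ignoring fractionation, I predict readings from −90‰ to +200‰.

You are forecasting from a benchmark unlike your own case, which tends to reproduce the benchmark's behaviour. In sequencing, a culture-adapted control can likewise promise far more useful reads than field samples deliver. Your 20% is mainly an offline value, perhaps raised by re-adsorbed moisture, whereas your method can give about 6%. Laboratories differ on that, so check it whenever the fraction itself matters.

Here it could matter only by pushing readings outward. Less exchange leaves them closer to the collagen's own value, at about −60‰ to +95‰ for 6%. Either way, expect every reading to fall well inside your calibration, and keep the range you have.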